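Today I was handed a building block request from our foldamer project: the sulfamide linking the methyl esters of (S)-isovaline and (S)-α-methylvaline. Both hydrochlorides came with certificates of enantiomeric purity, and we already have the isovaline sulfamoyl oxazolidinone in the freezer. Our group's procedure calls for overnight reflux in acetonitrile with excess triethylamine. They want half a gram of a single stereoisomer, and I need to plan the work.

Most people would take the oxazolidinone out of the freezer and follow the group procedure, and I think that is right here.

I would hesitate if these were ordinary amino esters such as aspartate or glutamate. Those have an acidic hydrogen at the stereocentre, and long heating with base can give diastereomers, probably by removing and replacing that hydrogen. The evidence is slim, but it would be enough to make me prepare the sulfamoyl chloride without base and couple it cold.

Both of my partners, however, are fully substituted at the α-carbon. Each has a methyl group where that hydrogen would be, so neither centre can invert by deprotonation. I have no stereochemical reason to change routes, and my plan is the usual one.

1. I will check the stored oxazolidinone by proton NMR to make sure it has kept.
2. I will combine a small portion with the α-methylvaline ester hydrochloride and triethylamine in acetonitrile, using the group's amounts, and heat to reflux.
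3. I will follow conversion by LC-MS. This amine is hindered and may react slowly, so I will extend the heating if needed while watching for decomposition.
4. I will cool and concentrate the mixture, dissolve it in dichloromethane, wash with 1 M hydrochloric acid and brine, dry, and chromatograph.
5. I will record proton and carbon spectra and confirm the mass. The two different residues should each contribute their own signals. If there are more than I can assign, I will look for starting material, free oxazolidinone and symmetrical sulfamides, which differ from my product in mass.
6. Once the small run is satisfactory, I will scale it to deliver half a gram and file the suppliers' certificates with the spectra.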